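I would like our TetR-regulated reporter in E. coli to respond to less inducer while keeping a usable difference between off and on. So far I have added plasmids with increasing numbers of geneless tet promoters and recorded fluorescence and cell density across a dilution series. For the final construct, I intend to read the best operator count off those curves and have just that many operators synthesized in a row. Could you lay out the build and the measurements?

Your curves will probably point you to too many operators. Once removed from their promoters and separated by spacers, operators sequester TetR more strongly. Keeping the count should therefore give a lower midpoint than you planned, with more leak and less fold induction. A promoter can initiate transcription without a gene, which may disturb repressor binding. That explanation is unproven and the ranking has been checked in few conditions, so measure the difference in your strain.

1. Design the operators with varied spacers of 10–30 bp. Leave out sigma factor binding elements and put a terminator downstream.
2. Make several lengths, mostly below the count your curves suggest. An eighth, a quarter, a half and the full count make a reasonable search range.
3. Calculate sites per cell as repeats × operators per repeat × plasmid copy number. Include matched values for the two designs.
4. Grow both series together. Use the empty backbone as the zero-site control, since a vector alone can change growth and output.
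5. Titrate from zero to saturation, adding dilutions below your present lowest dose so that you catch an earlier rise.
6. Fit density-normalized fluorescence to f(I) = αk + kIⁿ/(Kⁿ + Iⁿ). Here I is inducer concentration, αk is leak, k is amplitude, K is the midpoint and n is steepness. Fold induction is (1 + α)/α. Do not report K when a curve is almost flat.
7. Plot K, leak and fold induction against sites per cell, keeping a separate line for each design. The counts that produce equal effects give their relative potency. Select the shortest array that meets your needs.
8. Passage that construct in a recA-deficient host and confirm its length by restriction digest. Examine single-cell fluorescence too, because sequestering a repressor tends to increase noise.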